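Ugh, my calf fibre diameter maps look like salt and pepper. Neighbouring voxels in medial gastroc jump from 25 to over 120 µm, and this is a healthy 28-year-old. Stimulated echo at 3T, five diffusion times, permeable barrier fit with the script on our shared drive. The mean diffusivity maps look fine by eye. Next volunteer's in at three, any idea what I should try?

My best bet is that the voxelwise fit is unstable. Diameter and permeability trade off against each other, so noise that barely shows in mean diffusivity can produce jumps like yours. Before three, average the signal over a medial gastroc region, avoiding fat and vessels, and fit that with all parameters free. Also plot its radial diffusivity against diffusion time, which should fall smoothly.

- If the curve is smooth, the voxel fits are probably underconstrained. Denoise the raw images with MP-PCA and fix the free diffusivity from the regional fit. Expect roughly 0.9 times the long-time axial value, though this may vary by protocol. The full axial value is probably too high and shrinks diameters. Bound the membrane time τ around the regional estimate, say 350 to 750 ms, and try several starting values. Work on a copy of the script, and check whether voxels are hitting its bounds.
- If the longest times go astray, suspect low SNR, since the stimulated echo decays with T1. Aim for at least 20 to 30 in the low-b images, using thicker slices or more averages.
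- If single points jump, look through the raw images for patchy dropouts from muscle twitches or shifts between series. Reject the affected images and register the rest.
- If the curve rises, or axial diffusivity climbs with time, check that the script uses the full b-matrix. Crusher and slice gradients add more weighting at long mixing times, even at nominal b = 0.

Check the new maps against the regional fit, since even poor fits give plausible diameters. Don't interpret the constrained permeability, which mostly reflects your settings.

For the three o'clock scan, keep the same five diffusion times, pad the leg well, and spend any spare minutes repeating the longest two. Save the repeats separately so you can discard twitches. Everything else can be done afterwards, and if the maps stay noisy, report one regional fit per muscle.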